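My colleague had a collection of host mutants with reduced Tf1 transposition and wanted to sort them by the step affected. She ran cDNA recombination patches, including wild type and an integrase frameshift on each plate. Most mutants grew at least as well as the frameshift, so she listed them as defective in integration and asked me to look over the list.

The list needs a different reference. Integrase protein raises recombination even when it cannot integrate anything. A host mutant blocked only at integration keeps that benefit, whereas the frameshift loses it. Expect about two-thirds of wild-type recombination with inactive integrase and a little under half with none. A mutant level with the frameshift is therefore about a third short, and having most candidates above that control is itself a warning.

I would ask her to repeat the sorting as follows.

1. Build several integrase active-site substitutions, and confirm that each abolishes integration while leaving protein levels normal.
2. Run them beside wild type, the frameshift and the host mutants with one reporter. Count recombinants per viable cell from liquid cultures, since patches can hide two- to fourfold losses.
3. Express each frequency as a fraction of wild type, and average the active-site mutants to obtain B. Place the cutoff slightly lower, according to the scatter among alleles and replicates. With B near 0.67, 0.60 is a reasonable judgment.
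4. Divide each host mutant's relative frequency, R, by B. Where R misses the cutoff, suspect expression, reverse transcription, nuclear import or recombination itself. Integration may also be impaired, particularly if transposition drops much further.
5. Quantify Gag and integrase in all candidates, including those that pass, and set aside any with a reduction of twofold or more.
6. Introduce the frameshift element into the remaining mutants. If integrase protein explains their extra recombination, they should drop to the frameshift level of a normal host.
7. Measure mature cDNA by DNA blot, which shows production but cannot establish nuclear delivery.

The survivors are candidates for a late step, with no direct role yet proven. The expected baseline rests on few alleles, and R/B may not track nuclear cDNA proportionally. Other elements need their own validated controls, since Ty1 and Ty3, for example, require integrase to make cDNA.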